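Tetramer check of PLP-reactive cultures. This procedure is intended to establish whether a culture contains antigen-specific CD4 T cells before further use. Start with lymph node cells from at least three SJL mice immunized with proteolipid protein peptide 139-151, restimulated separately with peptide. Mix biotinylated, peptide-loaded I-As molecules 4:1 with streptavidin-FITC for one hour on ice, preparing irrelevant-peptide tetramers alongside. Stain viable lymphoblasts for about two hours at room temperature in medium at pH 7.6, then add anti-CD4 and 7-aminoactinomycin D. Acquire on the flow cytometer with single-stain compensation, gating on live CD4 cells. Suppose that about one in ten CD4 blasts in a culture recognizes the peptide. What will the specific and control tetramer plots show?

A visible tetramer population depends on how many tetramers each cell retains and how bright each one is relative to background. Class II tetramers carrying self peptides generally bind weakly, CD4 contributes little stabilization, and recent restimulation can lower surface T-cell receptor levels. Two hours at room temperature and mildly alkaline pH are reasonable conditions, but many peptide-responsive cells will still retain little reagent.

That makes the label important. Streptavidin-FITC carries a few fluoresceins and gives roughly an order of magnitude less signal than a phycoerythrin conjugate. It also emits where large, metabolically active blasts autofluoresce strongly. This would be tolerable for an abundant marker such as CD4. As a rough illustration, however, a tetramer signal ten times background with phycoerythrin could fall to twice background or less with FITC, within the spread of the negative cells. Compensation and dead-cell exclusion cannot restore that separation, and a frequency of one in ten does not make individual cells brighter.

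The specific and control plots will therefore probably look much alike, with at most a dim shoulder or a few positive events, well short of a distinct 10% population. A responsive culture could be wrongly discarded. The tetramers should be made with streptavidin-PE or streptavidin-APC, and cells stained several days after restimulation, once receptor levels have recovered. Dasatinib pretreatment or anti-fluorochrome antibody can improve retention. Even then, staining may undercount responders, so a negative result needs a known PLP-reactive line as a positive control and confirmation by peptide-induced proliferation or cytokine production.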